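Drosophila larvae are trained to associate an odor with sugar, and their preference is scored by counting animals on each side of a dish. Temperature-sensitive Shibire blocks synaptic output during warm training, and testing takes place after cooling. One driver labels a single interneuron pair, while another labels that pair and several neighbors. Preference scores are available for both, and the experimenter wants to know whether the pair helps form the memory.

A learning score reflects what the neurons left working can accomplish. Let P equal 1 when the pair works, and let N equal 1 when its neighbors work. If either route suffices, learning is approximately L = max(P, N).

The narrow driver gives max(0, 1) = 1, exactly what an irrelevant pair would give. Choosing a driver for specificity alone therefore cannot answer the question. The wide driver gives max(0, 0) = 0, which reveals a defect without locating it. Now spare the pair within the wide pattern. A contributing pair gives max(1, 0) = 1, whereas an irrelevant pair leaves learning at zero. This is the comparison that separates the possibilities.

Accordingly, retain a wide GAL4 driver that blocks learning, and express GAL80 in the pair to suppress Shibire there. Confirm with a reporter that the neighbors still express, and compare learning with and without GAL80 at both training temperatures. Recovery after warm training places the pair in the circuit. The model is idealized, and weak blockade by the narrow driver could mimic redundancy.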